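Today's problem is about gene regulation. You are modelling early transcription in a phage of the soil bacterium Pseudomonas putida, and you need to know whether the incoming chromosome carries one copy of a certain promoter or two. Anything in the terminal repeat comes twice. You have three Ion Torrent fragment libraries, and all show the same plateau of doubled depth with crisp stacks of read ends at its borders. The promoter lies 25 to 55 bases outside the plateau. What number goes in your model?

You probably want to say one, but you cannot tell yet. Suppose the last stretch of the chromosome rarely makes it into the library. The reads now stack further in, and the plateau stops further in as well. Your two clues agree because they share a cause, and three libraries made alike can all share it too. The promoter still appears in the assembly, because the other repeat copy supplies it, but it looks single.

With this kind of library, the shortfall can be around 75 bases, enough to hide your whole promoter. Getting the opposite end exactly right does not protect you. We have little evidence on how often this happens, and we do not know why, so you cannot just add 75 or assume that is the worst case.

Here is what you do. First, check that reads bridge the contig ends, as you expect when repeats collapse into a circle. Second, at every base, divide the mean depth of the next 100 bases by that of the previous 100. Find a local maximum above 1.8 followed by a minimum below 1/1.8, each with one window above 1.8 times the genome average. Third, count read edges and choose the strongest peaks near those boundaries. Those are your candidates.

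Fourth comes the step that decides the matter, run-off Sanger sequencing. For both ends, put a primer inside the repeat, 150 to 250 bases from the candidate, pointing outward. Sequence the virion DNA itself, well past the prediction. Fifth, look for the signal to halve at an extra, untemplated A. One copy has ended while the other carries on, and the base before the A is the terminus. Sixth, recalculate the repeat and see whether it includes your promoter.

Until then, call the ends approximate and the repeat length a likely minimum, and run your model both ways.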